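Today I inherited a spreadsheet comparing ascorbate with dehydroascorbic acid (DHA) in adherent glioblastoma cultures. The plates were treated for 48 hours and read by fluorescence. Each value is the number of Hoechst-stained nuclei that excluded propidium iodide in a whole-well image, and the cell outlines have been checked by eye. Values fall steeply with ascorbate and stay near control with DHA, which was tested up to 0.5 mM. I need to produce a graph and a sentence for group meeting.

These numbers arise when software finds each nucleus, rejects those in cells with leaky membranes, and adds up the rest. A cell contributes one count regardless of its enzyme activity.

I would distrust a level DHA curve if it came from an esterase substrate such as 4-methylumbelliferyl heptanoate. That signal sums activity across the well and can hold steady in DHA-treated glioblastoma cultures despite a shortfall of cells. It then needs checking with a protein stain or counts. My values are already counts, so that problem cannot affect them, and I can analyze them as they stand.

I will calculate 100 × treated count / mean untreated count within each plate, average the technical replicates, and plot each compound against dose with its spread. No additional assay is needed.

My sentence will say that ascorbate reduced viable cell number at 48 hours, whereas DHA caused no detectable change at concentrations up to 0.5 mM. I will keep that upper dose in the caption too.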